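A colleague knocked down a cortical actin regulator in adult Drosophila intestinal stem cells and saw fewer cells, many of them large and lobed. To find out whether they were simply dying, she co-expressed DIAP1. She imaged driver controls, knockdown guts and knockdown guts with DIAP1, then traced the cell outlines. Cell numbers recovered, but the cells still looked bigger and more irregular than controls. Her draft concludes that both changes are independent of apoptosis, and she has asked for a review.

Add flies expressing DIAP1 alone, and image all four genotypes at the same age. DIAP1 can itself enlarge these stem cells, and larger cells tend to be more convoluted whatever their genotype. The transgene could therefore produce both features that the draft attributes to the knockdown.

Examine the area distributions first. Only enlargement beyond the DIAP1-only baseline supports an apoptosis-independent size effect. If the two DIAP1 groups are similarly enlarged, that question stays open.

Next, plot form factor (4π × area/perimeter²) against area. If they are related, choose an area range shared by the genotypes and confirm that sizes within it are similar. Take each gut's median, and use Mann–Whitney tests to compare the combined genotype with DIAP1 alone for persistence and with knockdown alone for rescue. Check aspect ratio too, since elongation also lowers form factor. Try other cutoffs, and report cell counts and unadjusted results.

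If matched knockdown cells stay equally lobed under DIAP1, and more lobed than DIAP1-only cells, apoptosis is probably not the main cause.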